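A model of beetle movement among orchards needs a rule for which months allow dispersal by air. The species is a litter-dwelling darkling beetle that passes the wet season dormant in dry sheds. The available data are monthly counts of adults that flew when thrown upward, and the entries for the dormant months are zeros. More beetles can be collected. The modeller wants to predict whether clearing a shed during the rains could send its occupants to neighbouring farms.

The prediction depends on what produced those zeros. A beetle is counted only if it can fly and also takes off under the test conditions. Let c be the fraction capable of flight, and let r be the chance that a capable beetle responds. Among N beetles, the expected number flying is N × c × r.

The observed fraction therefore estimates c only when r is near one. For dormant darkling beetles thrown into the air, r can be zero, which gives the same count whether all can fly or none can. Throwing more beetles would not help, and the model would rule out flights that remain possible.

To raise r, use a motive that survives dormancy. Light and food may be ignored, but beetles sheltering from rain can still flee wetness. Since walking away would also satisfy that motive, the wet surface must be an island. This leads to the following procedure.

1. Put an earthen tile in a plastic tray and half cover it with water. Its exposed surface should be wet, surrounded by water and away from the walls.
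2. Time takeoffs in a dormant pilot group and set a cutoff comfortably past the slowest. Hold that cutoff, the water level and the time of day constant.
3. Place about 20 randomly collected adults on the tile. Count departures by air, beetles remaining and water entries separately.
4. Divide the fliers by the number tested, and repeat monthly until after arousal.
5. If nothing flies, check the arrangement with active adults when available and try another escape stimulus.

Allow flight in the model for every month with takeoffs. Because r remains unknown, run it with values of c from the observed fraction up to one. Support for this assay is qualitative and limited to one tropical species, which makes the pilot important. Whether a flier can reach the next farm requires separate evidence on endurance.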